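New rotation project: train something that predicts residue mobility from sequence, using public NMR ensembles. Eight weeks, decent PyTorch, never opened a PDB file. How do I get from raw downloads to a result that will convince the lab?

Train a small network on frozen protein language model embeddings, and show that it beats simple baselines on unrelated proteins. The key baseline is predicted secondary structure, because loops usually vary most and merely recognising them earns a respectable correlation.

1. In week 1, view a few ensembles in PyMOL, then download solution NMR monomers of 50 to 200 residues with at least ten models. Parse the mmCIF files with gemmi, matching coordinates to sequence through label_seq_id because author numbering is unreliable.
2. In week 2, superimpose each ensemble in sliding ten-residue windows to remove rigid-body motion, and average each alpha carbon's fluctuation over its windows. Take logarithms and standardise within each protein, since the scale depends on refinement. Inspect twenty profiles by eye.
3. In week 3, cluster with MMseqs2 at 30% identity and split whole clusters 80/10/10 to limit leakage. Score PSIPRED predictions (helix = 1, strand = 2, coil = 3), distance from the termini, a disorder predictor and AlphaFold pLDDT as baselines.
4. In weeks 4 and 5, cache ESM-2 embeddings and fit ridge regression, then a small 1D convolutional network.
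5. In week 6, report per-protein Spearman correlations with and without tails, bootstrapping over clusters. Test your per-protein gains over the secondary structure rule with a Wilcoxon signed-rank test. For small, mostly folded proteins, about 0.7 is excellent even with the structure known.
6. In week 7, test against BMRB heteronuclear NOEs or the lab's own relaxation data. This will persuade people most, because ensemble spread partly reflects missing restraints.

Keep week 8 for overruns and figures. If pLDDT wins, test whether your model adds anything when combined with it.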